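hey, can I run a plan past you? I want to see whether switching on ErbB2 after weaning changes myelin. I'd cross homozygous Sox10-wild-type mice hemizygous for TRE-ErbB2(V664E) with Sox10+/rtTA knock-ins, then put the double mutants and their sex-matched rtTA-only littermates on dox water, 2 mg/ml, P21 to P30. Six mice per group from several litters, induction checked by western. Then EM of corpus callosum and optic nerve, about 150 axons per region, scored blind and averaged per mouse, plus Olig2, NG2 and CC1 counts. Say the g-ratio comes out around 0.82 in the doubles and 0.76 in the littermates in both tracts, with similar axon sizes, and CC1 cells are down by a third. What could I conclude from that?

The first thing I'd check is whether the groups differ in anything besides ErbB2. The knock-in costs one Sox10 copy, which can matter to myelinating cells, and doxycycline has effects of its own. However, both groups carry that allele and drink the same water, so neither explains the gap. With rtTA, dox switches expression on, as you intend.

Leaky expression before P21 could blur the timing, but it would have to be substantial to produce this phenotype, and uninduced expression is usually far below induced levels. Including an untreated double mutant on your western would check that easily.

Sox10 is also active in Schwann cells and other neural crest derivatives, so sick, undernourished pups might myelinate poorly. It would probably take obvious growth failure to cause this much change in nine days, and routine body weights would reveal that. Similar axon sizes also argue against a calibre shift driving the g-ratios.

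So you could conclude that activating ErbB2 in Sox10-expressing cells from P21 to P30 causes hypomyelination in both tracts, with fewer mature oligodendrocytes. Going from 0.76 to 0.82 means sheaths roughly 30% thinner at the same axon diameter, which is substantial and plausible while myelin is still growing. Your Olig2 and NG2 counts will help with the reason: preserved or increased precursors would favour stalled differentiation, while fewer lineage cells overall would suggest death or reduced production. The result describes ErbB2 overactivation, and it wouldn't by itself establish the receptor's normal role or distinguish slowed myelin growth from myelin loss.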